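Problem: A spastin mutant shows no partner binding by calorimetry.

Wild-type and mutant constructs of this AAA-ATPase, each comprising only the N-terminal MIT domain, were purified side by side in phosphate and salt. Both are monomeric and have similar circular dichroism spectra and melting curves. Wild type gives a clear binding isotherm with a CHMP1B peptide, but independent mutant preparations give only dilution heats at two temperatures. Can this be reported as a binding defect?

Nucleotide present during purification can shape the later behaviour of a mutant that contains an AAA domain. Such proteins should be prepared both with and without ADP before being declared defective. These constructs, however, consist solely of the MIT domain and have no nucleotide-binding site, so that concern does not apply.

Accept the side-by-side comparison. Subtract dilution heats, fit the wild-type isotherm, and report that the mutant domain showed no detectable binding over the concentrations tested. Include the folding controls, and limit the conclusion to the isolated domain.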